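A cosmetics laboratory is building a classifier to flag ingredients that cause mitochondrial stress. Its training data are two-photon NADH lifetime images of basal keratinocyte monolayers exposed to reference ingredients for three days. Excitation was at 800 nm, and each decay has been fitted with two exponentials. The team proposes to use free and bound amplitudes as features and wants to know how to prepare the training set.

In keratinocytes, the NADH channel also records keratin, which makes up around a fifth of basal cell protein and has a lifetime near 1.5 ns, inside the range for bound NADH.

**Question 1. What might the classifier learn from the present images?**

It might learn which ingredients change keratin abundance. Keratin inflates the slow amplitude while leaving the fit looking sound. When its share of that amplitude is k, the observed free-to-bound ratio is approximately (1 − k) times the real one, and k is not known. Masks are unreliable because keratin and mitochondria occupy the same pixels, and a third exponential cannot be trusted to separate them.

**Question 2. Which change would improve the training set most?**

The team should collect it again at 720–750 nm, detecting at 450–470 nm. Keratin's influence grows steeply from about 780 nm and can dominate at 800 nm. To select the setting, they should measure NADH, keratin and both together from 725 to 810 nm, then do likewise for their cells and a keratin-free line. A drift toward 1.5 ns in the keratinocytes, absent from that line, suggests keratin. One wavelength below the drift should serve for all training and test images.

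**Question 3. Which features and controls should follow?**

They should fit a₁exp(−t/τ₁) + a₂exp(−t/τ₂), convolved with the instrument response, and use distributions of τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂). This is more repeatable than the separate components, although keratin still contributes. The quantity a₁/a₂ is only an apparent free-to-bound ratio.

Immunoblots should establish which ingredients alter keratin. Where practical, the team should also silence keratin 5 or 14 beside a non-targeting control. A shorter τm would warn of remaining interference, but cannot calibrate a correction, because silencing may affect metabolism, pH or viscosity. Support comes mostly from solutions and monolayers, so these checks need repeating before the classifier is applied to tissue.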